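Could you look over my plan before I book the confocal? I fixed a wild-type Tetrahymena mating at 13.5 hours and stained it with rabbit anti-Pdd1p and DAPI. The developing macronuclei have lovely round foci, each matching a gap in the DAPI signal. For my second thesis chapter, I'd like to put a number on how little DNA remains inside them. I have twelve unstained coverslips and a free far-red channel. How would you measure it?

Most people would start by measuring DAPI inside and outside the foci, then perhaps confirm with propidium iodide. That would probably give you the answer backward. These DAPI-faint bodies stain intensely with an anti-DNA antibody, and FISH shows germline-limited DNA gathering in them. The best reading is that they are rich in DNA that takes up DAPI badly. The reason is unresolved, so propidium iodide could mislead you too.

Here is how I would use your coverslips.

First, check that they have discrete foci. Your timing suits the usual 12–14 hour window, but run a brief time course for new matings, since bodies mostly vanish by 15–18 hours.

Second, put a mouse antibody against double-stranded DNA, with no sequence preference, in your far-red channel. This is your main measurement. Keep the rabbit anti-Pdd1p and DAPI.

Third, spend several coverslips adjusting permeabilization and antibody concentration until the contrast stops changing. Suspect poor penetration if only the edges stain.

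Fourth, reserve three for controls. DNase should erase the far-red signal, and RNase should spare it. Leaving out the mouse primary should leave the foci dark in that channel, excluding spillover and cross-reaction.

Fifth, draw regions from Pdd1p alone on individual optical sections. If DAPI defines your nuclear mask, fill those gaps so the foci are retained.

Sixth, calculate (mean focus intensity − background) / (mean nucleoplasm intensity − background) for far-red and DAPI with identical regions. Report both. I would expect the former to exceed 1 and the latter to fall short of it.

Finally, hybridize a remaining coverslip with a FISH probe for a repeated eliminated element, and stain Pdd1p afterward. Colocalization establishes that element's presence, without settling total DNA or excision.

In your chapter, describe the ratios as relative staining. The supporting evidence is qualitative, the assay is unvalidated, and antibodies respond to DNA accessibility and conformation as well as amount.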